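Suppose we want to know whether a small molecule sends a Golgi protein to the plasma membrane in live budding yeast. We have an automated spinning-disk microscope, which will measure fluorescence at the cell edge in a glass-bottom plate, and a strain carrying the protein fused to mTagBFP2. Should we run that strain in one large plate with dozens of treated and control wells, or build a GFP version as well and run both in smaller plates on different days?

Notice that the tag is mTagBFP2. In live budding yeast, many of its organelle fusions can show a surface ring in one experiment and none in the next, so even dozens of wells could mislead you. The tag is probably responsible, though blue background is possible. Take the second option, keeping promoter, linker, terminus and copy number identical. Whenever rings appear, image the untagged parent under the same conditions, since rings there indicate background. Call it relocalization only if treatment also raises the GFP fusion's surface signal on several separate days.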